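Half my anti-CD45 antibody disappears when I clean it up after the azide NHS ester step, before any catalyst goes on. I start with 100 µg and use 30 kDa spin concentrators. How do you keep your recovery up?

Most of it is probably sticking to the concentrator membrane, which is common with only 100 µg. I'd switch to a 0.5 mL Zeba desalting column (7 or 40 kDa), equilibrated in PBS. Load about 100 µL at 1 mg/mL and expect 80 to 90% recovery. A second pass removes more free azide, for a little extra loss.

If recovery stays poor, spin the reaction before cleanup. A pellet suggests overlabelling or excess solvent, so use around 10 equivalents of ester and under 10% DMSO. Compare input and output by BCA, since released NHS inflates A280, and check that your antibody is carrier-free.

If you must use concentrators, presoak with 0.1% Tween 20, rinse well, stay above 50 µL and wash the membrane when collecting.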